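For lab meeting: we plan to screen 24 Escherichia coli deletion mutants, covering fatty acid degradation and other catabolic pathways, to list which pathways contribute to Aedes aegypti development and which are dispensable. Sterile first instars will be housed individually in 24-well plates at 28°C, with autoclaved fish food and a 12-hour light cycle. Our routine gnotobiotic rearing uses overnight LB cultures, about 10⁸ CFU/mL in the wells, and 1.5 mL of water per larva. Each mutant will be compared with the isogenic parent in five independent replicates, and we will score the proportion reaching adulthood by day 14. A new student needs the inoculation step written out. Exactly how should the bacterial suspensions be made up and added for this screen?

My first instinct is to dilute each overnight culture straight to the routine density. Before handing that to a student, I want to see how it could give us a wrong list.

Mutants may reach different overnight densities, but matching optical density largely handles that. Individual housing removes larval competition, and the isogenic parent controls for the food and rearing conditions.

Carried-over medium matters more. If a culture holds about 10⁹ CFU/mL, then 10⁸/10⁹ makes a tenth of the well spent LB, which could supply alternative nutrients. Washing removes that.

But washing leaves the dose untouched. Each larva gets 1.5 mL × 10⁸ CFU/mL = 1.5 × 10⁸ cells, all built from LB. Catabolic pathways matter largely when bacteria must grow on what is available, and we haven't established that they need to grow in these wells. A mutant that grows poorly on fish food might support development simply because we supplied enough cells. Five replicates would agree, and we would call its pathway dispensable. That is only a risk, but starting low avoids it cheaply.

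So I would have the student grow a fresh colony of each strain overnight in LB, separately for each replicate. Pellet 1 mL at 5,000 × g for five minutes, wash twice in sterile PBS, and resuspend to an optical density corresponding to 10⁸ CFU/mL, calibrated by plating the parent. Make three serial tenfold dilutions in sterile rearing water, giving 10⁵ CFU/mL. Promptly add 150 µL to 1.35 mL of water containing the larva and a fixed food ration, giving 10⁵ × 0.15/1.5 = 10⁴ CFU/mL.

I would take two precautions. First, pilot the parent at this dose beside the routine dose and uninoculated wells, raising the dose only as far as normal development requires. Second, plate well water on days 0 and 3, so we can tell whether a failing mutant simply failed to multiply.

I am fairly confident the parent will multiply and support development, and I expect most mutants will too. I am less sure that the lower dose will change any calls, but I would screen with it.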